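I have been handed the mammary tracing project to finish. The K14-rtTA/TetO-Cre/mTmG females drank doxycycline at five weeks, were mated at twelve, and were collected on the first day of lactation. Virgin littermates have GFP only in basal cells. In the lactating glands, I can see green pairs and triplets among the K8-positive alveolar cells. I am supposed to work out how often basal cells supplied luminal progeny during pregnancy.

A green cell tells me that Cre acted somewhere in its ancestry, but it does not tell me when. This driver can fire in luminal cells during pregnancy without doxycycline, so my pairs and triplets are probably leak. The clean virgins and long washout cannot exclude something that starts after mating. K14 staining would not settle it either, since a brief burst of Cre leaves a permanent mark.

What I need most is a group of females with all three transgenes that never receive doxycycline, collected on day one of their first lactation. The evidence for this leak is thin and qualitative, so I must measure our own rate.

For each mouse, I will count luminal clones per epithelial area and record clone sizes and the green luminal fraction. Then I will subtract the never-induced mean from the induced mean. Only an excess could suggest basal origin, and even that might come from rare luminal cells labeled during the pulse.

For now, I will write down "probable doxycycline-independent recombination" and give no conversion rate.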